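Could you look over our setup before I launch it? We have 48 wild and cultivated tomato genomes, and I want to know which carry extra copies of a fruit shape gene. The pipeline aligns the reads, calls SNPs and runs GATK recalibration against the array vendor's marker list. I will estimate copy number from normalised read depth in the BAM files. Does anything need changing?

Your pipeline can stay as it is. The vendor's list becomes a concern when conclusions rest on the filtered SNPs. In tomato cohorts, training on markers as supplied can give a larger, noisier SNP set, so for that work you would hard-filter the markers on your own calls and train on the survivors with a 95% prior.

Your measurement, however, comes from alignment depth. Variant recalibration labels records in the VCF and never alters the BAM files. Launch the run and estimate copy number as planned.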